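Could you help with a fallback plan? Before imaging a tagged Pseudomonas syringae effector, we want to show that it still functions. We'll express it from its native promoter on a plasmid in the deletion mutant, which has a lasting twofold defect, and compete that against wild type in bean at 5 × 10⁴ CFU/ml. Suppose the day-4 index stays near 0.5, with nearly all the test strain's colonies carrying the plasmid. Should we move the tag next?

Most people would blame plasmid loss, but your colonies would rule that out. I'd look instead at the fact that you judge a repaired system once, on a schedule chosen for something else. Anything that works slowly looks broken until it has had enough time. Stimulated horse blood, for example, reaches its peak of immune-cell oxidant production much later than is reported for several other mammals, for unknown reasons, so a recording timed for those species makes it seem feeble.

Your short recording is the day-4 harvest. It suits the defect, but could underestimate rescue and make you abandon a perfectly good fusion.

In bean, plasmid complementation can appear long after the defect, even with the native promoter. It can be absent at day 4, absent or partial at day 7, and apparently complete at day 14. The evidence is thin and the cause untested, so run your own time course before recloning. Compete the mutant, the tagged complement and an untagged complement separately against wild type at 1:1. Harvest on all three days, naming day 14 as the primary endpoint beforehand. A working fusion should bring the index above the mutant's and close to 1, with a narrow confidence interval, while the mutant remains attenuated. Move the tag if the untagged version rescues at that late harvest and yours still doesn't.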